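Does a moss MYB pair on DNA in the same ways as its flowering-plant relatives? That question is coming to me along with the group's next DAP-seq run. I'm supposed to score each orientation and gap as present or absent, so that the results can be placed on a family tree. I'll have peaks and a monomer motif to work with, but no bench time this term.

Ordinarily I'd count consensus pairs, but that treats a changed half-site as a missing dimer. AtMYB2 has such a half in vitro when its copies face outward 0–1 bp apart. Some relatives have altered halves too, although most lack those exact sites. For moss, that is a reason to check before putting an absence on the tree.

With peaks alone, I'll first set a portion aside. In the remainder I'll align and orient monomer matches, then look where a tight partner would sit for non-consensus words that are commoner than beside matches outside peaks. If one recurs, a matrix built from those sites is the first thing to try.

On the reserved peaks, I'll divide real by shuffled hits, starting at p = 0.00001. Changing the unusual half's informative bases should reduce matches severalfold. I'll also see whether adding the matrix to the monomer improves precision–recall area for bound versus unbound 200-bp windows.

I'll book full-length-protein SELEX and gel shifts for next term. For now, wide gaps get scored by counting, and unenriched tight gaps go on the tree as unknown.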